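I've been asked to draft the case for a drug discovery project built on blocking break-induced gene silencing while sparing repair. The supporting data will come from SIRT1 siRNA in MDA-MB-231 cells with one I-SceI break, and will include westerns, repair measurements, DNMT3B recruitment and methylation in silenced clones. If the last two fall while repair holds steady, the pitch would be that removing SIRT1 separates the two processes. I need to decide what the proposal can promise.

I should make "spares repair" a milestone, and request SIRT1 and H4K16ac ChIP at the break before promising it. In these cells, a knockdown that looks strong by western can leave substantial SIRT1 signal at the cut, its recruitment merely diminished or postponed. Steady repair under those conditions doesn't tell me what full removal would do.

The silencing argument stands on firmer ground. Partial SIRT1 depletion in this system largely prevents DNMT3B recruitment and reduces methylation in silenced clones, and a positive effect is informative even with incomplete depletion.

I'll ask for input-normalized ChIP from targeting and non-target cells, before induction and 0, 4, 16, 24 and 48 hours after washout, alongside repair. Calling SIRT1 dispensable, within assay sensitivity, takes clear control recruitment and none in the knockdown across that whole series.

Since residual recruitment is the result to plan for, I'll budget for a degron as our first attempt at clearing it, with the local measurements repeated. The draft will pitch the methylation effect and list the repair requirement as unresolved, to be addressed at milestone one.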